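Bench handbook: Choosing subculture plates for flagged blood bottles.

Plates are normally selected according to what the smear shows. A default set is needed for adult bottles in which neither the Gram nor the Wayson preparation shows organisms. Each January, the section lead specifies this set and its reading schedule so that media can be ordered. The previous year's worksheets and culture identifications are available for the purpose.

1. Tally each organism group's isolates as seen on the original Gram (G), on Wayson alone (W), or on neither (M), because each stain misses groups unequally.
2. Calculate M/(G+W+M) per group, because a high miss rate can outweigh low prevalence.
3. Choose plates by each group's share of total M, because overall frequencies overstate staphylococci here.
4. Meanwhile, cover yeasts alongside bacteria and inspect plates for them, because they may supply half the isolates, mostly Candida albicans. That estimate is thinly supported, so let your tallies replace it.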